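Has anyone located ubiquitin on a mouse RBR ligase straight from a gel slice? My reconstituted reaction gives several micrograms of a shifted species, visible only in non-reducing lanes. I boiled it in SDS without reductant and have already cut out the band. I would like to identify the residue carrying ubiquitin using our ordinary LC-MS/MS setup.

Keep that slice. Your likely thioester is abundant, so enough can outlast boiling and overnight trypsin for identification. Skip the customary DTT, which cleaves it, and iodoacetamide, which can mimic diglycine. Search cysteine, serine, threonine and lysine for +114.0429 Da. Survival is thinly documented, so verify it using a ubiquitin-charged E2 and its catalytic cysteine-to-serine mutant, with uncharged controls. Heating and lengthy alkaline digestion can still cost you ester-linked material, so use SDS at room temperature for faint samples. Should the site stay missing, try a short pH 5 digest, standards included.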